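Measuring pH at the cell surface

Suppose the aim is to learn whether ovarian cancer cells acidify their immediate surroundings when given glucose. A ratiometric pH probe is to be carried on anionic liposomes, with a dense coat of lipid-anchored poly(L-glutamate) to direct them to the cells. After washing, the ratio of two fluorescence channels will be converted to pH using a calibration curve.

A reliable ratio requires enough probe on the cells, and polymer identity does not guarantee this. In one ovarian cancer line, dense poly(L-glutamate) grafts reduce association roughly tenfold relative to bare liposomes, whereas layering the polymer over poly(L-arginine) increases it roughly tenfold. Other grafts can help, as hyaluronan does in CD44-rich liver cancer cells. Before calibrating, compare bare, grafted and layered particles on your cells at equal lipid, washing and correcting a pH-insensitive signal for background and brightness. For surface pH, start with layered particles, which tend to remain outside.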